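Look in the liquid dripping from a nickel column and you may find the very protein it should have caught. Histidine-tagged proteins joined to positively charged peptides often escape like this, possibly because their tags are tucked away. The general point is that capture requires an accessible handle, so poor capture needn't mean little protein.

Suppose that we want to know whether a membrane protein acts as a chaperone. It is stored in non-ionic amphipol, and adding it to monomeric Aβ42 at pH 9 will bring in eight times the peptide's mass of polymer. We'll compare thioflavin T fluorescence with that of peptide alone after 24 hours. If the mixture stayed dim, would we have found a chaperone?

Notice that our evidence is again a failure to bind, and that only one sample contains a potential covering. Covered targets get scored as missing. Read dye for nickel and fibril grooves for tags, and you can see how our protein might get credit for an optical effect of its carrier.

Indeed, this amphipol alone lets Aβ42 monomer form abundant fibrils with hardly any rise in fluorescence, possibly by coating them. It does keep oligomers fibril-free when they are first made in detergent, but the dye scarcely distinguishes those outcomes.

So add a control containing peptide and the same amount of empty amphipol. At 24 hours, examine all three samples, plus polymer alone, by negative-stain electron microscopy. Claim suppression by the protein only if, across several fields, its sample has clearly fewer fibrils than that matched control.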